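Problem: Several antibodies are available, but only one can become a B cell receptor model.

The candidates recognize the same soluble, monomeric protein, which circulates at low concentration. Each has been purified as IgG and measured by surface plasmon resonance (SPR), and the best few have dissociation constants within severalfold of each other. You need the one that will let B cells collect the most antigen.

The usual choice is the lowest KD, but soluble IgG can rank differently from membrane receptors, even with monomeric antigen and equal receptor numbers. Express each candidate on B cells and gate on matching surface immunoglobulin, stained with a Fab. Titrate antigen to saturation, wash identically, and divide each background-subtracted signal by its saturating value. Then follow the loss of labeled antigen in excess unlabeled competitor. Choose the highest occupancy near physiological concentration, supported by slow loss. Evidence for reversals is limited, so your order may hold. If it changes, follow the cells.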